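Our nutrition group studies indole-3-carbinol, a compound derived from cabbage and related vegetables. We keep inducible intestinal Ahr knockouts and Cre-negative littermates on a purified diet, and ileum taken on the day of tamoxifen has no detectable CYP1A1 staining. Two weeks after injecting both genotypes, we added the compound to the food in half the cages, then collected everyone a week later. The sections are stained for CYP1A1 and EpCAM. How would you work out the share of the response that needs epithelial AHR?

Images like these arise when products of the dietary indole activate AHR, which turns on Cyp1a1 and causes its protein to accumulate in the epithelium. A stain shows whatever protein is present, regardless of when it was made. That causes trouble if food has induced a target before its receptor is deleted, because lingering expression can be mistaken for a response through another pathway. Such experiments need ligand withdrawal before deletion, followed by refeeding.

In your animals, CYP1A1 was undetectable at tamoxifen, and the supplement arrived two weeks afterward. There was no established signal to linger, so analyze the sections in the normal way.

1. Code the slides to hide genotype and diet. Image the same part of the ileum with fixed settings, choosing well-oriented villi.
2. Outline the epithelium using EpCAM, and set one CYP1A1 threshold from your negative staining controls.
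3. Calculate the percentage of epithelial area that is positive. Record intensity too, so that faint and bright cells are not treated as equivalent.
4. Average the fields to give one value per mouse.
5. Within each genotype, subtract the unsupplemented mean from the supplemented mean. Check that this response is clearly above zero in the Cre-negative mice.
6. Compute the dependent share as 1 − (knockout response / Cre-negative response). Test the interaction between genotype and diet, and give a confidence interval, accounting for cage because food was assigned that way.
7. Verify Ahr deletion in the epithelium. Ribbons of positive cells running up otherwise negative villi would suggest crypts that escaped recombination, so examine those before invoking another pathway.

The resulting number estimates how much of the new CYP1A1 response requires epithelial AHR at your dose and feeding duration. You can report it from this cohort without adding a depletion period or a later collection.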